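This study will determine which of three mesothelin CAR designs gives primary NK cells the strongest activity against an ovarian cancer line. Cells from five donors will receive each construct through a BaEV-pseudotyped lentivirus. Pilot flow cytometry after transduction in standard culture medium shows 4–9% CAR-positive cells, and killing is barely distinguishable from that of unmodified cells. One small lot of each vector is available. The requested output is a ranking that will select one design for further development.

With so few modified cells, natural NK killing will obscure differences between designs, so delivery must be improved first. Raising the dose would exhaust the lots for a modest return. We will instead increase medium viscosity from about 0.8 to 3 centipoise (cP), anticipating roughly fivefold higher CAR transduction.

1. Each lot will be titred on NK cells, since HEK293T titres underestimate BaEV activity. We will retain BaEV because the benefit appears to depend on abundant envelope receptors.
2. A 3% stock of approximately 56 kDa methylcellulose will be prepared in basal medium. Dilutions of 0.1–0.8% will be timed in a capillary viscometer at 37°C, taking cP as 0.69 × sample time / water time. Interpolating log viscosity against concentration will locate 3 cP.
3. Stock volume will equal final volume × target concentration / 3%, with cell and vector liquids included in the final volume.
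4. After a week of expansion, 100,000 cells per well will receive vector, methylcellulose and 100 U/mL IL-2 in 200 µL in 96-well plates. Commercial enhancers will be excluded because they contribute nothing further. At 24 hours, cells will be washed in warm medium and returned to culture.
5. Because support for this approach is limited to small-scale laboratory work, an initial run will test unthickened medium and 2, 3 and 5 cP within donors. Decreasing vector doses will then reveal any benefit masked by saturation. An absent gain will prompt checks of receptor expression and final viscosity.
6. Viability, CAR frequency and viable CAR-positive counts will be recorded on day nine, after pseudotransduction has faded. One condition will then be fixed for all constructs.

For the ranking, CAR frequencies will be equalised with mock-transduced cells from the same donor, also exposed to methylcellulose. The endpoint will be killing above that mock control across effector-to-target ratios. Designs will be compared within donors, with differences reported alongside confidence intervals.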